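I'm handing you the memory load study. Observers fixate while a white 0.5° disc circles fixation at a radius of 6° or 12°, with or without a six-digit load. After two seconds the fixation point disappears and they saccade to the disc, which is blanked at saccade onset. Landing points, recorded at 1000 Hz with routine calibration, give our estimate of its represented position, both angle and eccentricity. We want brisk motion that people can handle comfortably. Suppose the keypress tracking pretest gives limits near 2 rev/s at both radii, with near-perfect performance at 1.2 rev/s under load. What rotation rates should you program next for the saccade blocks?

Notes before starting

The pretest makes 1.2 rev/s look like the natural choice, since it is comfortably below the limit and survives the digit load. The matching limits at both radii suggest that tracking depends on angular rate. But my measurement is a landing point, so I need to know whether the eyes can intercept the disc at that rate. It works out at 45°/s on the inner circle and 90°/s on the outer.

Blanking at saccade onset removes visual correction, which is what I want, but the movement must still be planned from information roughly 100 ms old and takes another 40 or 50 ms. At 1.2 rev/s the disc covers about 60 degrees of its orbit in that time. Incomplete motor compensation would look like a lagging representation, and extrapolation along the tangent would look like an outward shift. A load that merely changed saccade timing could alter both. Someone could follow the disc perfectly by keypress and still produce these errors.

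Visual smear worries me less. Averaging over 100 ms of that arc pulls its centre inward by only about two percent. Ordinary undershoot is larger, but stationary targets can measure it, and sampling at 1000 Hz is plenty. What does concern me is that a fast, regular orbit invites people to pick a spot and wait for the disc to come round, in which case landings would reflect their strategy. The pretest cannot exclude that either.

I'll program 0.2 and 0.4 rev/s at both radii. That gives about 7.5 and 15°/s at 6°, and 15 and 30°/s at 12°, which is brisk but within the range where saccades usually intercept well. It also supplies one matched linear speed across radii. I'll randomise starting phase so the endpoint varies, and interleave stationary discs under both load conditions as the baseline for landing bias. I'm fairly sure these rates will be interpretable, while 1.2 rev/s carries a real risk of measuring the limits of interception.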